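Watch certain rat cortical synapses strengthen during a recording, and you might think you were seeing their natural behaviour. In fact, recording from the sending neuron drives the change, possibly because the pipette washes out a calcium buffer that normally holds back transmitter release.

Now take engineered heart tissue with a mutation in a calcium regulator. A fluorescent calcium sensor strengthens it, probably by easing calcium stress, while slightly weakening healthy tissue. Much of the mutation's cost disappears. In both cases the measuring tool is a treatment, and giving it to everyone leaves nobody untreated.

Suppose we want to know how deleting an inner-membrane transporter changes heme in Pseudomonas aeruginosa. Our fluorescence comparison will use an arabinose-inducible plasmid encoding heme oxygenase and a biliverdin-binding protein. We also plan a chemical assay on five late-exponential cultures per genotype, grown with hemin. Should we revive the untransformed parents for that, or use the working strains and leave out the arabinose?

Notice that this reporter lives inside the cell and uses up its target. Anything that acts on the quantity being measured can move it, as the pipette does, and can move two genotypes differently, as in the heart tissue. But unlike a recording, our plasmid offers no early window before exposure. It is there throughout growth, and some oxygenase gets made without arabinose.

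Possibly because of that leak, a transporter mutant can have less heme than wild type with the plasmid and more without the sensor. The evidence for reversal is narrow, but we risk getting the gene's effect backwards, with chemistry apparently confirming it.

So revive the parents, because an uninduced strain is not a sensor-free control. Grow them beside the induced and uninduced strains, matching medium, hemin and harvest time. Measure heme per unit biomass chemically in all six groups, and divide mutant by wild type for each condition. Only the parents' ratio tells us what the deletion alone does.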